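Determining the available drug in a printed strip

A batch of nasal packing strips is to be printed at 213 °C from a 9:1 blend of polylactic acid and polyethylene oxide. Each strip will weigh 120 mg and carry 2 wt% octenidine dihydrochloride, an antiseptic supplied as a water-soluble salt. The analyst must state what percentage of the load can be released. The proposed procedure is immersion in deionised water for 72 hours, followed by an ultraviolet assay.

A result obtained this way would wrongly describe the antiseptic as almost entirely unavailable. Prints of this composition, made at 210–220 °C, release next to nothing in water but nearly their full load within three days in a 2 wt% solution of the surfactant Tween 20. The solubility of the purchased salt is therefore a poor guide to the test medium.

Prepare the medium by dissolving 20 g Tween 20 in 980 g water. Shake weighed strips individually in 20 mL for 72 hours at 37 °C. Run matched strips in water and in simulated nasal fluid. Measure absorbance at 280 nm, calibrating in each medium and blanking with drug-free prints. The percentage released is 100 × concentration × volume / load, corrected for any samples withdrawn. The load here is 2.4 mg.

The nasal fluid matters because even culture media remove only about a tenth or less from this blend, and Tween is not an established predictor of delivery to tissue. Quote the Tween value as releasable drug and list the nasal fluid value separately.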